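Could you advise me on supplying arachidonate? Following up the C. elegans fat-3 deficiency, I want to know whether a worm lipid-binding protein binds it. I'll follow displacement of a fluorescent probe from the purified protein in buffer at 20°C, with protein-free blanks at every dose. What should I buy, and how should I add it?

Most people would worry about lipid altering the probe's fluorescence, but your blanks will reveal that.

Adding a compound and waiting for a response does raise the question of access, since an unreached target looks inert. Calcium dye injected under a kidney's capsule barely labels the collecting ducts, probably for that reason. Similarly, when mixed into worm food at seeding, 50 µM free arachidonic acid fails to rescue dauer arrest while its methyl ester helps, presumably by crossing membranes better.

That explanation requires something between lipid and target, and your protein is bare in solution. Buy the ordinary free acid, which is the ligand you're asking about. Dissolve it in ethanol and titrate it into the buffer, keeping solvent constant.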